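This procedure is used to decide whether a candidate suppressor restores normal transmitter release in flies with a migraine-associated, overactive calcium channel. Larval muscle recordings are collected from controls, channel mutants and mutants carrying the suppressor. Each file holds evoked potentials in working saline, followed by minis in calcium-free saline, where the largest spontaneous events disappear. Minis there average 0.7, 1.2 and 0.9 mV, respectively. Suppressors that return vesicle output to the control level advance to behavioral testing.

1. Do not score rescue using these minis. Even without calcium they can remain inflated, probably by multivesicular release, so shrinking them could mask real rescue.
2. Lower calcium separately for all three genotypes, without tetrodotoxin, until about 80% of suprathreshold stimuli fail. Most successes are then single vesicles.
3. Collect about 100 successes and take the first amplitude peak as q. Since the multivesicular explanation is indirect, confirm that lowering calcium further leaves this peak unmoved.
4. Judge rescue by m = V/[q(1 − V/D)], where V is the working-calcium response and D is reversal minus resting potential.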